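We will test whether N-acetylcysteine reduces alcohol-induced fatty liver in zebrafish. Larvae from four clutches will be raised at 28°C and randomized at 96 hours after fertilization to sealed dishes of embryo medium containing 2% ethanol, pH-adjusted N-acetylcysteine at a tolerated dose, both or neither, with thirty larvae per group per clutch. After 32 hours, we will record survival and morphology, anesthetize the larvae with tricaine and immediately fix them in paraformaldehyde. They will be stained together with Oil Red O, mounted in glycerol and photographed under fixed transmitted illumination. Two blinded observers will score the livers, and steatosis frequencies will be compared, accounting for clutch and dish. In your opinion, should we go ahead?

Oil Red O marks neutral lipid wherever it lies, so residual yolk, gut contents and blood lipid could all add colour near the liver. At the endpoint of 128 hours, however, much of the yolk has been consumed and the liver can be identified anatomically. Ethanol may delay yolk use, but observers are scoring the organ itself rather than total dye. Melanin can obscure part of the view, yet it is distinguishable from red droplets, and untreated larvae show the background appearance.

A false rescue could arise if N-acetylcysteine produced a small, poorly visible liver or killed the most affected larvae. Starting after the liver has formed, using a tolerated dose and including a drug-only group make this less likely. Toxicity peculiar to the combination should appear in the survival and morphology records. Direct interference with staining is also improbable, because the dye partitions into fat without a redox reaction, and the water-soluble drug should largely wash out during processing.

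The exposure could mislead if ethanol evaporated unevenly or the drug acidified the medium, but sealing and pH adjustment address both. Sealing raises the possibility of oxygen depletion, to which thiol oxidation could contribute. All groups are sealed, though, and the drug-only and untreated dishes would help reveal resulting distress or steatosis. Feeding differences should not matter while larvae still depend on yolk, and brief tricaine exposure leaves little time for lipid stores to change. If the drug offered no protection, the combined group should stain about as often as the ethanol group, with both above the controls.

The experiment should go ahead as planned. The risk of an artefact mimicking protection appears low, so a lower steatosis frequency with comparable survival and morphology could be read with reasonable confidence as reduced alcohol-induced liver fat, without establishing an antioxidant mechanism.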